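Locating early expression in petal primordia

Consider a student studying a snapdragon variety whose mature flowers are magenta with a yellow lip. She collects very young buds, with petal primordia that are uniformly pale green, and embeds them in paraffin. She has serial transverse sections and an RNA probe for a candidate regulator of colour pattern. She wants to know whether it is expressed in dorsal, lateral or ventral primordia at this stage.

The standard in situ procedure is appropriate, with expression located by anatomy. An extra step matters in older snapdragon petals that are already coloured at fixation. Their magenta and yellow patterns can persist in wax and then disappear during dewaxing and later processing, so those sections should be photographed first. These primordia were collected before either colour appeared. They hold no such pattern for dewaxing to erase.

The student should record the order and orientation of her sections, then dewax, rehydrate, pretreat and hybridize them as usual. Neighbouring sections receive a sense probe to reveal background. After washing, antibody detection and colour development, she photographs each whole bud section and the individual primordia.

She identifies the dorsal side from the staminode and the ventral side from the subtending bract, where present. She then scores each primordium for signal, following it through consecutive sections and repeating the assessment in several buds. This establishes where the gene is expressed early. Whether those cells later give rise to a coloured region is a separate question.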